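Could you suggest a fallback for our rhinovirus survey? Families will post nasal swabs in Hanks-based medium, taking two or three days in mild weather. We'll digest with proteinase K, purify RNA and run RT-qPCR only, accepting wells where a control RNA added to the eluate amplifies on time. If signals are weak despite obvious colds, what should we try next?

Most people would blame PCR inhibitors, but your control covers that.

I'd look at the days before anything stabilises the sample. A specimen's own enzymes don't stop at collection. The metabolite NAD+ can even accumulate in frozen extracts of dried blood, probably because enzymes survive. In your tubes, nasal RNases would probably push the other way, making real infections look faint or absent.

Try sending the protease out in the tubes: 1 mL of nuclease-free water with 0.4 mg/mL proteinase K, good for two weeks unrefrigerated. With SARS-CoV-2, this seems to preserve RNA for three days. Heat returned tubes unopened, 30 minutes at 37°C and 30 at 75°C, and consider them infectious until you've validated that step. Rhinovirus may behave differently, so first hold spiked nasal fluid in both liquids for zero, one and three days. Switch if the enzyme water gives earlier, steadier Cq values.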